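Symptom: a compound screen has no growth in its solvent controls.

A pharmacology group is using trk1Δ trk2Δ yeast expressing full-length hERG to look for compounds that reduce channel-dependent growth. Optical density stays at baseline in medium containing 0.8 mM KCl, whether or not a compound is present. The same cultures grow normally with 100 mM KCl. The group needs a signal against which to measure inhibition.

Growth occurs when background uptake plus channel uptake meets the cell's potassium need. hERG adds little, so even unblocked channels cannot sustain cells at 1 mM or less. Rescue usually requires about 5–10 mM.

Titrate KCl from 0 to 100 mM, including 5, 7.5, 10 and 15 mM, with hERG and empty-vector cells in solvent-containing assay medium. Screen just beneath the vector's growth threshold, where hERG's growth advantage is largest. If both strains stay flat, add potassium, and if both grow, reduce it. Not every lab gets this window, so confirm it before adding compounds.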